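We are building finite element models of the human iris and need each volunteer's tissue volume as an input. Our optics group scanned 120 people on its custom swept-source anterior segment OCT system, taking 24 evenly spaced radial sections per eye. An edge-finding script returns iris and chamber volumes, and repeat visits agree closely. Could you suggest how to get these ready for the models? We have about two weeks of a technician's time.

Spend those weeks measuring how much iris the script leaves out. Your instrument also faces pigment that obscures the root and a pupil margin that merges with the lens. Repeat visits can agree because the same tissue is missed twice.

1. Select eyes spanning your range of angle widths and pigmentation.
2. In every section, extend the iris to its junction with the ciliary body. Take most care here, because peripheral omissions remove the most volume.
3. Complete the pupil margin and posterior pigment layer, then correct the angle apex and front of the lens. Have another reader verify the boundaries.
4. Calculate V ≈ (π/24) Σ(A × r) over all 48 half-sections, with A the enclosed area and r its centroid's distance from the scan axis.
5. Add the mean corrected-minus-automatic difference to the unedited eyes, mark them as estimates, and rerun the models across the spread of differences.

Commercial software can leave the iris about 3 µL short while inflating the chamber by only about 1%. Your script may differ, so use your own offset, remembering that hand tracing is also uncertain at the root.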